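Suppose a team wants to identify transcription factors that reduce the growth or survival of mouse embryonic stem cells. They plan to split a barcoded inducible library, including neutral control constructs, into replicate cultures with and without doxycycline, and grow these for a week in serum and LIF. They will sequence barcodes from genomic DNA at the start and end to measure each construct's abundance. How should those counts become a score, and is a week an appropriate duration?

Start with the cells carrying construct i. If their average net growth rate, division minus death, is r_i, their number after time t is N_i(t) = N_i(0) × exp(r_i × t).

Sequencing measures shares of the pool, so divide by the neutral controls, which grow at r_c. The ratio R_i = N_i/N_c then follows R_i(t) = R_i(0) × exp[(r_i − r_c) × t]. Any growth disadvantage compounds with time.

This compounding harms screens that score differentiation from transcriptomes. There, many potent factors act within a day, some then become too rare to profile, and the main harvest belongs at about 24 hours. This team, however, is reading abundance to find reduced growth or survival. Loss from the pool is its signal. A construct whose share relative to controls halves every two days is down by less than a third after one day, but about elevenfold after seven.

The procedure follows from the equation.

1. Sample the starting pool deeply enough to establish that each construct is well represented.

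2. Grow both arms for seven days, carrying enough cells through each passage to keep random loss small.

3. In every sample, divide each construct's reads by the summed control reads to obtain R_i. Add a small pseudocount so that zeros can be handled.

4. For each arm, calculate s_i = ln[R_i(7)/R_i(0)]/7. This estimates the construct's net growth rate per day relative to controls.

5. Subtract the uninduced s_i from the induced s_i to isolate the effect of induction. Call hits where the difference is consistently negative across replicates and beyond the spread of the controls.

6. Count a construct that starts abundant and vanishes only with doxycycline as a strong hit, giving its score as a bound.

Shortening the culture would shrink the very differences being scored, so the team should run the full week.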